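A lipid biochemist would naturally assume that a lipid's breakdown products stay in the cells that made them. I read that with fluorescent sulfatide they mostly enter the medium, so analysing cells alone underestimates turnover.

Soil scientists meet something similar after separating minerals in a dense salt solution. Rinsing out the salt also removes organic carbon, and some soils lose more than others, which distorts comparisons. In both cases, part of the answer goes down the sink.

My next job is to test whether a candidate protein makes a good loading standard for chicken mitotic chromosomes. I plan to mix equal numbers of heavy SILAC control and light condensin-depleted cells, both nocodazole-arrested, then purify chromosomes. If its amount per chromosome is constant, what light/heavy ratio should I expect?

I too am discarding material, and any group that loses more will read low. My equivalent of the medium and rinses is the gradient waste, which probably takes extra mutant chromosomes because they are fragile. For this depletion the known shortfall is about half, so I'd see roughly 0.5 and reject a good standard.

Unlike the soil rinse, my purification can't be skipped, and histone correction alone may leave uninterpretable ratios. I'll purify each population by itself, measure DNA with PicoGreen, and mix equal masses. Once the core histones read near one, I'll normalise to H4. Prepared that way, a constant candidate should also read near one.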